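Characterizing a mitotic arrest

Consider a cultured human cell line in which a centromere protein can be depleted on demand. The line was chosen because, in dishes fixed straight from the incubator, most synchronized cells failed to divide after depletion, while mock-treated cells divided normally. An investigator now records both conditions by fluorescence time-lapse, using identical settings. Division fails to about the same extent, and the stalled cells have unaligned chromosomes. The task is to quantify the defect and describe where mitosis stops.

The natural first move is to compare the filmed groups directly, and here it is correct. That comparison can mislead when an arrest is known only from live imaging, since a treatment may leave cells unusually vulnerable to observation. Both groups must then be scored without filming. This line, however, was chosen for an equally large defect in cells taken straight from the incubator, so further unfilmed groups are unnecessary. Subtract the depleted dividing fraction from the mock-treated fraction, estimate uncertainty across independent experiments, and use the recordings to identify the stage of arrest.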